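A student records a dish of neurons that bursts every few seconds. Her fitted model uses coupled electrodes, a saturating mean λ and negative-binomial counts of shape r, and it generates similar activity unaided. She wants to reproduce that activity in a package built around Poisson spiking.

What happens if she transfers only the weights?

Bursts should stay common and grow longer, since the original noise apparently terminates them through consecutive empty bins.

Would fitting again under Poisson help?

It probably would not. Expect very sparse bursting, as the new weights seem unable to sustain high activity.

What should she do?

She should keep her parameters and sample Poisson(gλ), taking an independent g from Gamma(shape r, scale 1/r) for each electrode and bin. Because these predictions rest on slim evidence, she should also compare burst length and frequency with g fixed at 1.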